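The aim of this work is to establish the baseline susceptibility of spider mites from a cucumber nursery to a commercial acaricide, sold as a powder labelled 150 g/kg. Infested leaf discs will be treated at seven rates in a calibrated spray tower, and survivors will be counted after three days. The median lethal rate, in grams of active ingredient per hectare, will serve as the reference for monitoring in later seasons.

The usual first choice would be to fit mortality against rates calculated from the label. However, an understrength pack would make the mites seem more tolerant, and an overstrength one more susceptible, despite perfect calibration.

We will therefore determine content in three representative portions by validated chromatography against a certified standard, and prepare doses from that value. Each stirred suspension will be sampled at loading for analysis, and deposits will be weighed before, during and after spraying. The model's exposure variable will be measured concentration (g/L) × measured deposit (L/ha).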